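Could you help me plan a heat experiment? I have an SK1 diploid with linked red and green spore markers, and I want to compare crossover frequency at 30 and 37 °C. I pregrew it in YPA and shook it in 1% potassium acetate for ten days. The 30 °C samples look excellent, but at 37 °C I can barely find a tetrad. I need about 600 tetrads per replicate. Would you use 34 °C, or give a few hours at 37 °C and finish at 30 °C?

The usual response to an empty flask is to reduce the heat, but that assumes temperature alone is responsible. The upper limit for sporulation also depends on the culture method. At 37 °C, expect most SK1 cells to sporulate on agar even though very few do in liquid. Try plates before giving up your intended treatment.

1. Grow at least three independent colonies overnight at 30 °C, each in 5 mL YPD. Skip the YPA.
2. Spin gently for two minutes and resuspend each pellet in 450 µL sterile water.
3. Spread 150 µL per plate on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Incubate plates from every culture at 30 and 37 °C for ten days. Your old flasks cannot serve as controls, because method and temperature would both differ. Run a time course before harvesting any sooner.
5. Scrape a quarter of each lawn into 1 mL water with a bent tip. Leave the asci undigested and score within three days.
6. Count at least 200 cells twice. Efficiency is asci divided by the sum of asci and unsporulated cells. Tally four-spored asci separately, since heat can increase incomplete ones.
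7. Divide 600 by the fraction of all cells that are tetrads. If that were 0.3, you would screen about 2,000 cells.
8. Dissect about 24 tetrads per temperature for viability, bearing in mind that this says nothing about incomplete asci.
9. Confirm that each color segregates 2:2 before calling crossovers, because lost fluorescence can imitate recombination.

Direct evidence for the advantage covers very few strains and does not separate the agar from the pregrowth. Follow the whole procedure, and run a flask alongside the first plates to see which gives your marked strain more tetrads.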